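Any procedure that removes unwanted material can also remove wanted material that is weakly held. Fish a myosin motor out of a cell extract, wash it, and you may find just one kind of partner chain. Calmodulin, which occupies more sites on the working motor, has probably gone out with the washes. What you've listed is whatever could withstand your method.

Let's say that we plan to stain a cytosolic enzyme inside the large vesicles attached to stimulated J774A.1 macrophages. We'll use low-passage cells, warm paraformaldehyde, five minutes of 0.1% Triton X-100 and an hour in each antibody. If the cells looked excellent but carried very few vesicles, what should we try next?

Again, a loose association has to outlast a removal step before we can record it, and if it fails, we see only the tougher remainder. Read the cell as the motor and its vesicles as calmodulin. We'd be tempted to stimulate harder, when our detergent may be clearing away a perfectly good response. And unlike calmodulin, vesicles can't be added back.

So keep them on. They can detach from fixed cells in only 0.01% SDS plus 0.004% Triton. Take new coverslips and use 0.0015% SDS plus 0.0006% Triton in PBS, for 8 minutes at room temperature. Wash once, without shaking, and use no more detergent. Counts should rise if stripping was the trouble, but what you see may still be only about half of what was there.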